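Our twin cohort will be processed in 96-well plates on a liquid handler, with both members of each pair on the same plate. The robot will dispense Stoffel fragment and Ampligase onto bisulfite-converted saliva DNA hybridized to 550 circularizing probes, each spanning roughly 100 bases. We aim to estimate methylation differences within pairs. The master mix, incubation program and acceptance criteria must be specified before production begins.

The default program will hold plates at 50 °C for 16 hours with 50 nM dNTPs. Raising nucleotides to satisfy polymerase kinetics can leave libraries with few inserts, so neither speed nor library concentration will guide acceptance. Experience elsewhere is inconsistent, and a qualification plate will therefore test 5, 50 and 500 nM at 50 °C, with a matching plate at 53 °C. After sequencing, we will lock the setting with the broadest target coverage among those with high insert fractions. Power calculations will allow for losing roughly half the unbalanced panel.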